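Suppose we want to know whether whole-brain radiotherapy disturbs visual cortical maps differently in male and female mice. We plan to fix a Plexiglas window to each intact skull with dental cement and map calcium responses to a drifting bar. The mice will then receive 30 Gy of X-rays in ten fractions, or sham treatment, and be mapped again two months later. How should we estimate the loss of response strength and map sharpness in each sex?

Begin with how a map reaches the camera. Light crosses skull, cement and plastic, so roughly:

recorded image = transmission × blurred cortical image + background.

Dividing by resting fluorescence cancels a uniform transmission factor, but leaves the effects of blur and background. A before-and-after difference therefore contains both cortical and optical change. Subtracting the sham difference removes ordinary aging and leaves, schematically:

apparent effect = radiation's effect on cortex + radiation's effect on optics.

The last term survives because sham windows are never irradiated. We cannot assume it is zero, since a course like this can degrade a cemented Plexiglas window. The evidence is only anecdotal and the cause unknown, but a blurred view could pass for a disordered map in either sex.

To keep the window from being exposed, reverse the order. Within each sex, randomize age-matched mice to radiation or sham treatment, and implant afterwards. The best delay before surgery is unsettled, but allow for recovery and a week of acclimation before awake imaging. Map at matched animal and window ages, take the irradiated-minus-sham difference within each sex, and compare those differences. Radiation might also alter the skull or underlying tissue, so confirm that the view stays equally clear across groups.

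If the question requires each mouse's original map, measure the optical term first:

1. Implant a few age-matched mice, and record visible clarity, reflectance and vessel sharpness at fixed illumination and camera settings.
2. Give half the full course and half sham treatment, with identical anesthesia.
3. Repeat the measurements through the two months of follow-up.

If neither group worsens, you can implant first. Equal worsening calls for a better preparation, while greater worsening under radiation calls for implanting afterwards.

A comparison between sexes needs only group differences, so here we irradiate first and use separate controls of each sex.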